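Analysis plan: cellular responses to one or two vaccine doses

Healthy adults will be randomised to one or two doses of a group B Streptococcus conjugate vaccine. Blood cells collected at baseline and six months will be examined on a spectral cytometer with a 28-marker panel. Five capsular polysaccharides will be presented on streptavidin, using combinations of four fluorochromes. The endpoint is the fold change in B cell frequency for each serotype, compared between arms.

Specimen treatment. All aliquots used for the endpoint will receive 10 µg/mL unlabelled anti-Siglec-9 after surface staining and before the probes. The capsules are sialylated and appear to engage Siglecs on some B cells. Spectral unmixing cannot remove this signal, because the probe really is on the cell. Lineage exclusion, a streptavidin decoy and a requirement for two colours also leave it in place. Such cells could raise baseline counts and compress the fold change.

Endpoint definition. An event will qualify when it is positive for the two fluorochromes allotted to a serotype and negative for the other two. Frequency will equal qualifying events divided by live B cells. Cells binding several serotypes will be tabulated separately. The sixth, unassigned colour pair will set the detection limit.

Verification. The block has little published support, so selected specimens from both arms and visits will also be run untreated. We will check that blocking reduces multi-serotype events and spares single-serotype events. No fixed correction factor will be applied to unblocked data.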